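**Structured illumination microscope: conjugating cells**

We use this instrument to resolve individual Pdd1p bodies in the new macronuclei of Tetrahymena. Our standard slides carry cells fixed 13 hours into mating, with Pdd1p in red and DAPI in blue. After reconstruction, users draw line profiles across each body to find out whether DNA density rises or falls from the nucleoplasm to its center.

Reading density from the DAPI profile is customary, but it dips in these bodies even though DNA is probably concentrated there.

1. Add an antibody against double-stranded DNA, because it stains the bodies strongly.
2. Titrate antibody and permeabilization, because poor penetration can create rings.
3. Profile both labels along identical lines, expecting an antibody peak over the DAPI dip. Report relative staining, because the evidence is qualitative.
4. Locate eliminated repeats by in situ hybridization, because this provides independent support.
5. Check alternative dyes against the antibody, because they may share DAPI's unexplained bias.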